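A measurement that takes in more than its target reads high, however often it is repeated. Calipers placed around a small tumor in a mouse's cheek also grip muscle, and can register a substantial volume where there is hardly any tumor. Averaging more readings merely makes the wrong answer more precise.

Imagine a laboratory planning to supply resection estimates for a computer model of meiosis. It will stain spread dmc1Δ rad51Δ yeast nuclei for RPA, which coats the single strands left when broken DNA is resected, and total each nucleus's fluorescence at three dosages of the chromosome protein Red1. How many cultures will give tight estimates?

Replication can't be settled until we know what the total contains, because extra contributors survive averaging. The counterpart of cheek muscle is RPA gathered in large clumps where DNA staining is weak. These become commoner as Red1 falls, so more cultures would narrow the error bars around inflated low-Red1 values, and the model would inherit the bias.

Whole-nucleus RPA cannot safely stand for resected DNA. Spend the first cultures on a pilot including rad50S controls at each dosage, which make breaks and clumps without resecting. Score clumps apart from chromosomal foci and tracks in at least 100 nuclei per strain. Then measure resection physically, by Southern blot at a break hotspot, and choose the replicate number from that assay's variation.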